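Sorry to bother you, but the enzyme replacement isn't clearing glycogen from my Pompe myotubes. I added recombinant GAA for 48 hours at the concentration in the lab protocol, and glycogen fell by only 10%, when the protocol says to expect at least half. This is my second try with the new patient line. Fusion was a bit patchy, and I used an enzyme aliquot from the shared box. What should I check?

I'd suspect the shared aliquot first, since GAA loses activity with repeated thawing, followed by poor uptake in the patchy cultures. Check these in order.

1. Test the enzyme. Compare your aliquot with a fresh one using 4-MU-α-glucoside at about pH 4, and confirm the stock concentration. If it's weak, replace it and make single-use aliquots. Add it to medium just before dosing, because it is unstable at neutral pH.

2. Check uptake. Treat overnight, wash well and measure GAA activity in lysates, with and without 5 mM mannose-6-phosphate during treatment. Good enzyme with little blockable uptake suggests low receptor availability. Try three and ten times the dose.

3. Improve fusion. Unfused cells and fibroblasts can obscure the myotube response. Use early-passage cells, differentiate near confluence and stain for myosin heavy chain. If many cells are desmin negative, enrich for CD56.

4. Reduce cytoplasmic glycogen. GAA only clears the lysosomal pool, but the assay measures both. Match feeding times and try low-glucose medium overnight before harvest.

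The quickest way to sort this out is one plate comparing old and fresh enzyme on your line and a known responder, with untreated wells for each. If only fresh enzyme works, it was the aliquot. If only the established line responds, pursue points 2 to 4. If nothing responds, check the glycogen assay, including a blank without amyloglucosidase for free glucose.

If uptake is good but clearance stays low, treat for four to five days with fresh enzyme daily. Some patient lines clear more slowly, particularly those with autophagic buildup.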